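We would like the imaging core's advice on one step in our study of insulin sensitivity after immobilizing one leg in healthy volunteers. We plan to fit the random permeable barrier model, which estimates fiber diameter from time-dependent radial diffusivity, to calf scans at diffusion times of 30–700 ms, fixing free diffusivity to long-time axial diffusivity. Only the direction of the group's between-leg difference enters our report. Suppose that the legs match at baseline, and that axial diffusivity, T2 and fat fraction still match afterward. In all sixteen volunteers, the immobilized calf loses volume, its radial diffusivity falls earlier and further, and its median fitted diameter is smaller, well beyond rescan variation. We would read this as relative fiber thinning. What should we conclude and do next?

Let's start with what the model actually senses, which is how much membrane water encounters and how easily it crosses. Reading that as thinning assumes the change comes from fiber size, and nobody has looked at the fibers directly. So suppose they stayed the same size and immobilization made their membranes less permeable, perhaps through loss of water channels. Radial diffusivity would fall further, and an imperfect fit might turn some of that into a smaller diameter.

Would it also fall earlier, though? Water travels roughly ten to fifty micrometers over your diffusion times, so you sample both early encounters with membranes and movement on the scale of a fiber. Tighter membranes should mainly lower the late part of the curve, whereas more closely spaced membranes bring the decline forward. You see the earlier decline too. Permeability alone also leaves the lost calf volume unexplained, while thinning accounts for both.

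We could try rescuing the alternative by attributing the volume loss to fluid. But a substantial fluid shift, or swelling from injury, should tend to alter T2, and that still matches. Fat contamination has the same difficulty with the matching fat fraction. Fixing free diffusivity to the axial value could bias the diameters, but axial diffusivity matches, so both legs receive essentially the same input, and it is hard to see that manufacturing a difference. Fibers might become more angular, adding membrane per volume, but in a shrinking calf that would most likely accompany atrophy and exaggerate its size without reversing its sign.

That leaves uncertainty about absolute diameters and the percentage change, neither of which you report. Baseline matching and agreement in all sixteen people, well beyond rescan variation, make chance or a preexisting asymmetry very unlikely.

I'm confident that thinning is the stronger account. Report that the diffusion measurements indicate thinner fibers in the immobilized calf relative to the other leg, and carry on with the insulin sensitivity analysis without further validation.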